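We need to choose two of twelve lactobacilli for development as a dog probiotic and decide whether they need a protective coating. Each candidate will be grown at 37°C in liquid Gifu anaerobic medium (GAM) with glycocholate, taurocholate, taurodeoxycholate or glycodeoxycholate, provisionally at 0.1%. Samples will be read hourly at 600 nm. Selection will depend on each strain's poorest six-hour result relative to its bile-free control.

Reduce glycodeoxycholate to 0.05% for every candidate before screening. At 0.1%, it can progressively solidify GAM, so sampling error could determine the shortlist, even after blank subtraction. The remaining salts are usable at 0.1%, including the closely related taurodeoxycholate.

Because evidence is limited, verify flow by hourly tilting and pipetting for six hours, with each strain and without cells. If a condition thickens, repeat it at a lower concentration for all candidates. Score only fluid cultures, using 100 × treated OD600 / control OD600 after blank correction, and state the concentration beside each score.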